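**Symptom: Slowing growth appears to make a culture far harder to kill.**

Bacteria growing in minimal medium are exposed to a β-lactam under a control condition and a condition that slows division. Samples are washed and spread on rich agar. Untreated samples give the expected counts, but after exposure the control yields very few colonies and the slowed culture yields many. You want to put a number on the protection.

**Cause:** These counts arise only from survivors that also tolerate plating. Wall-damaged cells from fast cultures may be undercounted some fiftyfold, with little loss from slow cultures, so the error carries into the ratio. Untreated controls cannot reveal it. Whether the surface or the nutrient jump is responsible remains unsettled, and few strains have been examined.

**Remedy:** Estimate the most probable number (MPN) in the treatment medium.

1. Remove the antibiotic and resuspend each sample to its initial volume in its own medium.
2. Prepare three or more tenfold series in that medium, reaching dilutions with no growth.
3. Hold at the growth temperature, protected from drying, until the number of turbid wells stops rising. Slow cultures may need about a week.
4. Consult an MPN table and divide by the corresponding pretreatment MPN.

**Verification:** Plate the same suspensions for every condition. An MPN-to-colony ratio that climbs well above one after exposure signals missed survivors. If conditions differ in this ratio, quote protection from MPN. Three wells per dilution fix a count only to within about fivefold, so replicate further for modest effects.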